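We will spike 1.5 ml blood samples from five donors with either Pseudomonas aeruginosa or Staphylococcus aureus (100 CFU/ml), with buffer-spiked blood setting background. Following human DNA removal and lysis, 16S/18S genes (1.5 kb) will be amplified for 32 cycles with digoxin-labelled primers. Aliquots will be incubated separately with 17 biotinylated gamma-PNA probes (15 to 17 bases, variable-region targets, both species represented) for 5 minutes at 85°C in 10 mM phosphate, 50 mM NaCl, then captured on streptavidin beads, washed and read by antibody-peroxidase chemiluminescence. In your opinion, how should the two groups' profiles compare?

I start with about 150 CFU per tube, each carrying several ribosomal operons. Even after substantial losses, 32 cycles should give ample product. Human DNA removal could also rupture some bacteria, with Pseudomonas the more vulnerable, while Staphylococcus is harder to open at the final lysis. Either would need to remove nearly all the template to erase a positive, so I expect unequal peak heights at worst.

Next I ask what else the labels and handling do. Blood brings haem, peroxidase activity and biotin, but extraction, dilution and washing leave very little to affect the beads or light output. The digoxin sits at the amplicon ends, away from the probe sites, and survives brief heating. Free labelled primers lack biotin and wash away. Excess probe competes for streptavidin, but matters only if bead capacity is exceeded. At 85°C in this low salt, the amplicon is near its melting range and may partly open. That helps access, and the neutral gamma-PNA binds strongly at low ionic strength. Even if the strands separate, each carries a primer label, so the captured strand remains detectable. The streptavidin is added afterwards and escapes the heat.

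Could the probes bind the wrong ribosomal sequence? To confuse identification, a mismatched probe would have to retain signal approaching that of the perfect match. Short PNAs are strongly penalised by mismatches, the incubation is stringent, and these two organisms differ widely in their variable regions. A related staphylococcal probe might show a small signal, but is unlikely to rival the correct one. Separate incubations also prevent competition between probes, and the buffer-spiked blood will reveal amplified reagent DNA.

I therefore expect two clearly distinct profiles across all five donors. Pseudomonas-spiked blood should light the P. aeruginosa probe, and Staphylococcus-spiked blood the S. aureus probe, with non-target probes at or near background. I would read the peaks as identities, without treating their heights as relative bacterial loads.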